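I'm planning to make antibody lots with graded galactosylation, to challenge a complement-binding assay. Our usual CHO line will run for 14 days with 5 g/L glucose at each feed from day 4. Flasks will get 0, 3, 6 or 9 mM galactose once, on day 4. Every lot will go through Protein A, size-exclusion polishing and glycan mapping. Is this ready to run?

Aggregates would be most people's concern in a complement assay, but your polishing step deals with them. What makes me hesitate is that all your levels are tiny beside a related ingredient common to every flask. Steps that look widely spaced can then act alike, possibly because the abundant ingredient crowds out the scarce one at each step.

A single glucose feed is about 28 mM, three times your entire top dose. You risk spending two weeks making four nearly identical lots, with no range for testing the assay.

I would change the dosing first. Galactose may barely register as a bolus and still raise galactosylation when swapped for a sizeable part of the glucose. At every feed, supply 0, 10, 21, 42 or 83% of the 5 g/L as galactose, by mass, and the rest as glucose. Measure residual glucose, and ease back the fraction if it runs out, because top-ups would alter your ratios.

This hasn't helped in every lab, and the gain may owe something to larger or repeated doses. Pilot it in small cultures beside your 9 mM bolus, and confirm that the glycan maps spread out before making the full lots.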